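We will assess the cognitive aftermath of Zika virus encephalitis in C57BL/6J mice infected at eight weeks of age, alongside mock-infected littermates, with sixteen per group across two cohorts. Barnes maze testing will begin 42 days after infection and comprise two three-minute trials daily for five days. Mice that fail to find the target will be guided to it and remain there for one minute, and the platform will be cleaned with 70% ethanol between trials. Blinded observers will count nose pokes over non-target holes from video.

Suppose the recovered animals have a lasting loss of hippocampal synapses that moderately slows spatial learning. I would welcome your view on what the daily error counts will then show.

The Barnes maze depends on hippocampal spatial memory, so mice that learn more slowly should keep checking wrong holes for longer. Guiding unsuccessful mice to the target ensures that all experience its location, while cleaning and blinded scoring limit odour cues and observer bias.

Could lasting changes in mobility distort the counts? Walking speed strongly affects latency, but a slower mouse that knows the target still visits few wrong holes. Impairment would have to be severe enough to curtail searching within three minutes, which is unlikely in recovered adults six weeks after infection. It would also tend to reduce errors, so would not readily mimic a learning deficit.

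Both groups should therefore start with similarly high counts and improve over the five days. Mock-infected mice should improve faster, leaving recovered mice with more errors, most visibly from about days two to four, and the gap may narrow as controls plateau. Individual days will be noisy, but the overall result should be a shallower learning curve with moderately more errors after Zika infection.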